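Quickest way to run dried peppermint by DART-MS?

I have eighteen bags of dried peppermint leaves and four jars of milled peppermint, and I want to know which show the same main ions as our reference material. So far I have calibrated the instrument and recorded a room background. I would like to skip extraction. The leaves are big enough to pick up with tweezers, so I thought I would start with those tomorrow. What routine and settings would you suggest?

Best answer: A DART spectrum comes from compounds desorbed into the gas, so the solid itself never needs to reach the instrument. Any solid that does get there can keep contributing ions to later spectra. You would expect that with milled mint, but a whole dry leaf in tweezers can also scorch and release crumbs. A poor bag could then seem to match your reference because of leftovers in the inlet.

Put porous paper around both kinds of sample. Vapours pass through it while the fragments stay behind.

With gloves on, take a 7 cm circle of 80 g/m² qualitative cellulose filter paper and halve it twice to form a cone. Push 10 mg of leaf, or 20 mg of milled material, down into the point. Close it with clamp pressure only, never glue or staples.

Leave 3 cm between the source outlet and the inlet, and mount the cone so its filled point lies on the centre line of the gas. The holder must stay clear of the flow. Add a height stop so each cone lands in the same place. A printed plastic frame with an open window works, whereas an ordinary clamp is untested.

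Choose positive mode, helium at 3 L/min and a 30-second exposure. Try 350 °C with a 50 V grid for leaves, and 200 °C with a 350 V grid for powder. These are only starting values, so run one typical sample three times and adjust height and temperature until your faintest target reliably has a signal-to-noise ratio above 3. Stay within 400 °C and one minute, and run the reference in the same form and conditions as the samples.

Record an empty cone at each setting. Peaks around m/z 114.091, 149.023 and 279.159 are common room background. After an intense sample, repeat the blank and look for debris and browning, since the protection has mostly been judged by eye.

You may lose up to roughly two-thirds of your signal-to-noise, so don't reject a bag over one missing minor peak.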